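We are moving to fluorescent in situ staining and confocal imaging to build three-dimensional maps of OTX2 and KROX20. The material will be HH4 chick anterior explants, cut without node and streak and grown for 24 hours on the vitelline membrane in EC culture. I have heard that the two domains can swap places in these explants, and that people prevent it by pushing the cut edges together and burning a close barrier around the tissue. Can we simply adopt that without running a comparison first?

Yes. Your species, stage, culture method and duration are the ones for which the remedy works, and a different microscope does not alter how the tissue develops.

Left open and loosely confined, these explants often show OTX2 behind KROX20. The cut divides the neural plate, and its halves collide and fold rearwards into the gap. Confocal imaging would just capture that rearrangement in more detail. Looseness might be only a bystander, but it is the two steps together that heal the midline and keep the order normal, so use both.

Slide the sides together with an eyelash knife. Set a soldering iron to 250°C and spot the membrane all the way around, just outside the tissue. Make sure the seam is still shut, mark the head-to-tail direction and incubate.

Keep tightly confined intact embryos as controls, and reserve a channel for CHORDIN so that explants with node-derived tissue can be analysed separately. Do not expect the procedure to bring back SHH or NKX2.1 in CHORDIN-negative tissue. Prepare spares, since about a third will lack KROX20, and adopt it from your first batch.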